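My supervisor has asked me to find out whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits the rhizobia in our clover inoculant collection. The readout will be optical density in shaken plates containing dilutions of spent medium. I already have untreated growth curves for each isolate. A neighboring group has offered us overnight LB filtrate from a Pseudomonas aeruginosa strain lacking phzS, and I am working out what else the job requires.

Medium from Pseudomonas lacking phzS can hold next to no 5MPCA, which could make sensitive rhizobia look resistant. Not every lab finds this, so I should measure it by mass spectrometry. I need E. coli expressing plasmid-borne phzA-G, phzM and a mostly intact phzS, frameshifted at nucleotide 998. Overnight growth should be at 30 °C, with antibiotic to preserve yield wherever my isolates tolerate it. After filtering and confirming production, I'll raise potency with fresh 5 mM dithiothreitol, matched in vector-only controls. First I'll titrate dithiothreitol itself against the rhizobia.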